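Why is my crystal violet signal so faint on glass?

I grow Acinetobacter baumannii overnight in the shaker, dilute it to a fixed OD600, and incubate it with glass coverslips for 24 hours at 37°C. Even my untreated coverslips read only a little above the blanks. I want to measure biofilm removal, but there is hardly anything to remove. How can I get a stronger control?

Best answer: Grow the starter without shaking. Static starters give much more biofilm on glass at 24 hours, even at the same starting OD, because dilution matches cell density without erasing how the cells grew.

Inoculate a fresh colony into low-salt LB and leave it still at 37°C for about 24 hours. Mix only at harvest, dilute to OD600 0.05, and set up your coverslips promptly, with no shaken subculture in between. The size of the gain is uncertain, so check your strain with at least three independent starters grown each way.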